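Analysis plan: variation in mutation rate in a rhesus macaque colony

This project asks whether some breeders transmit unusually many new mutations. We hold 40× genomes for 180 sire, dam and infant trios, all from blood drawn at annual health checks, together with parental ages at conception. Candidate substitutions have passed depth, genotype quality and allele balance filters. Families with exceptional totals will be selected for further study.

Every exceptional family will be screened for regional loss of heterozygosity in a parent before selection. Totals alone can mislead, because a dominant blood clone with a deletion conceals alleles that the animal still passes on. Hundreds of inherited variants can then clear our filters as mutations. How often this occurs in macaques is uncertain, so we will inspect each case.

1. We will fit count = b0 + b1 × sire age + b2 × dam age by identity-link negative binomial regression, flagging studentized residuals at P < 0.05/180 (t distribution, 177 degrees of freedom).
2. We will chart each flagged infant's calls along the chromosomes. Concentration in a single region is the main warning sign.
3. There, we will compare both parents' heterozygous-to-homozygous ratios with the colony's, and examine depth and residual alternate reads. Ambiguous parents will be genotyped from skin.
4. We will mask confirmed regions. An age-appropriate remainder will be reported as no evidence of an elevated rate.
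5. We will drop affected and poor-quality trios and refit, since extreme totals can obscure real outliers.

Only families with genome-wide excesses will advance.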